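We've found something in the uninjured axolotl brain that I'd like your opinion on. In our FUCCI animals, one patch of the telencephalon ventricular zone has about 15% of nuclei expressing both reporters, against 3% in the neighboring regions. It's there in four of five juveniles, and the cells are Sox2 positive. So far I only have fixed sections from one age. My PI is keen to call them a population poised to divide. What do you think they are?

My best bet is that they're radial glial progenitors in a more actively cycling patch. Proliferation along the axolotl ventricle is uneven, and juveniles are still growing. Four of five animals makes it worth pursuing, but "poised" implies that they're waiting, which a snapshot can't show. Axolotl FUCCI can show both colors at G1/S and again at G2/M, when the Cdt1 reporter returns, so they could be on either side of replication. That second window may not hold in brain, so check whether mitoses there carry both colors.

First make sure both signals belong to one nucleus, using single optical planes from sequential scans, since crowding in the ventricular zone easily creates false doubles. Then compare the Geminin-only fraction between regions. If it rises in proportion, you probably have an ordinary proliferative hotspot, whereas a selective excess of doubles suggests a delay. Stain spare sections for PCNA and phospho-histone H3, and measure DAPI in whole nuclei to distinguish 2N from 4N.

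The most useful new experiment is EdU, at about 10 to 20 µg/g intraperitoneally. Collect four or five animals after a 24-hour pulse, and another group after repeated doses over one to two weeks. A short pulse misses both kinds of doubles, so adjust the length until mitoses are labeled but Cdt1-only nuclei mostly aren't. Labeled doubles are then G2/M, and unlabeled 2N ones G1/S. Those that stay negative through repeated dosing are good candidates for a paused population. To call them poised, you'd then need to show that they divide on cue, for example after injury.

For now, I'd describe them as a regionally enriched population of Sox2-positive cells coexpressing both reporters.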